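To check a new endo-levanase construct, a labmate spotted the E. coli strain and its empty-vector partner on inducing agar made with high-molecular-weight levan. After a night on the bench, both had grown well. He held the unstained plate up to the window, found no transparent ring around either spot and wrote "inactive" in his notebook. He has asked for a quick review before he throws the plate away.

He should keep the plate and look for agar that is cloudier than around the control. Levan that is only partly cut can turn the medium turbid, so strong activity need not produce a transparent ring. Either change makes the construct a candidate.

Appearance alone cannot decide, since this behaviour has been described for only one enzyme and levan. He should melt plugs from beside both spots and from distant agar, then compare them by thin-layer chromatography. An oligosaccharide ladder unique to the construct would support endo-levanase activity and overturn his entry.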